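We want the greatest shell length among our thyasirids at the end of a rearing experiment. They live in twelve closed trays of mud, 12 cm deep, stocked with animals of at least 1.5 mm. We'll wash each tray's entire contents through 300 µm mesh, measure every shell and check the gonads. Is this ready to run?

Loss through the sieve is the usual worry, but your mesh is far finer than the smallest animal stocked.

A subtler matter is that twelve replicates rely on one recovery method, and would all mislead alike if it excluded something. At sea, sledges and shallow cores can yield hundreds of small, even ripe, thyasirids while missing larger ones of different shape, possibly because those are deeply buried, rare or patchy.

That requires some sediment to go unsearched, and you are sieving all of it. No clam can lie below your sample or between your stations. Go ahead as planned: wash the trays, measure the shells, and report the longest as the maximum at the end of the experiment.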